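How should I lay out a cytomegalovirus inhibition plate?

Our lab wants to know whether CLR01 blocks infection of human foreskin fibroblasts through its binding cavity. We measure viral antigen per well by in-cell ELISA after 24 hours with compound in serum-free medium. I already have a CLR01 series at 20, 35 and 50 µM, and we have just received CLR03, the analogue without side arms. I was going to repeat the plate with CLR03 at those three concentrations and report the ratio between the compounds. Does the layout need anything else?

It needs lower doses, because all three of your CLR03 concentrations may harm the cells. Under your conditions, CLR03 can reduce MTT viability above 16.7 µM, whereas CLR01 is tolerated at 50 µM. An analogue that has lost its binding activity can still be toxic.

Damaged monolayers tend to make less antigen. If CLR01 leaves a fraction r of the vehicle signal and CLR03 leaves a fraction v of the cells, your ratio will be roughly r/v. Supposing r were 0.4 and v were 0.8, you would report 50% inhibition when the truth was 60%.

I would proceed in this order.

1. Titrate each compound on uninfected cells at 5, 10, 15, 20, 25, 35 and 50 µM, keeping your assay's density, medium and timing. Measure MTT and count nuclei, since MTT reflects metabolism.
2. Give each compound its own upper limit, using a rule chosen beforehand, such as at least 90% of vehicle viability. Until then, use no more than 16.7 µM CLR03.
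3. Add equal doses that both compounds pass, probably 5 and 15 µM. This is the essential change, because these pairs provide your test of specificity.
4. Compare CLR01 doses beyond the CLR03 limit with vehicle, measuring viability alongside. A lower CLR03 dose cannot serve as their matched control. If inhibition appears only there, say that its dependence on the cavity is untested.
5. Confirm that CLR03 wells resemble vehicle in both antigen and cell number. If both drop, reduce the dose. Dividing by cell count will not correct for stressed survivors.

Avoid adding serum as a remedy, since 20% fetal calf serum abolishes CLR01's antiviral activity.

The 16.7 µM figure rests on little evidence, so regard 25 to 30 µM as suspect rather than proven toxic. Titrate again whenever the cells, medium, duration or batch change. If your CLR03 proves harmless through 50 µM, match every dose.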